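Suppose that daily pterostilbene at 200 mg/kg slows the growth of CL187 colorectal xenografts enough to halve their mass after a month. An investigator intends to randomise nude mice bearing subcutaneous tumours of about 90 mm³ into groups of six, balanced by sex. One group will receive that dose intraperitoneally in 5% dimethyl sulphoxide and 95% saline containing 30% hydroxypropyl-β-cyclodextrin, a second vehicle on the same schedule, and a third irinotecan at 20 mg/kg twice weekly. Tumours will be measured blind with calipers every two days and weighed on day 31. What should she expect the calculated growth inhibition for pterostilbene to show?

Growth inhibition by weight is calculated as 100 × (1 − mean treated mass / mean vehicle mass), so it depends on having the right comparator. A month of dimethyl sulphoxide and cyclodextrin might conceivably affect the tumours, but the controls receive the same mixture on the same schedule, so any shared effect on growth is already in the denominator. To distort the result, the vehicle would have to stall the control tumours or act very differently in the two groups. Neither is likely. A typical 0.2 mL injection contains only 10 µL of dimethyl sulphoxide, and hydroxypropyl-β-cyclodextrin is a routine solubiliser that the kidneys clear quickly.

Halving the mass gives a treated-to-control ratio of 0.5. The caliper curves should separate progressively, and inhibition calculated from volume gained will be slightly higher because the starting 90 mm³ is subtracted. Irinotecan serves as the positive control and does not enter this calculation.

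She should expect about 50% inhibition by tumour weight on day 31, with the scatter usual for six mice per group, attributable to pterostilbene.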